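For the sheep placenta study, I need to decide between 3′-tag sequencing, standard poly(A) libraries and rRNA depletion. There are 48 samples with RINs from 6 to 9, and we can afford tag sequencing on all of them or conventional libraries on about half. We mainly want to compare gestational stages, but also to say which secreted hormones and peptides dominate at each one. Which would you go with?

I'd run 3′-tag sequencing on all 48. Replication matters most for comparing stages, and tag libraries tolerate RINs of 6 to 9 well. They also give a reasonable first ranking of hormone transcripts, because each molecule gives roughly one tag regardless of length. Use counts per million for that, without the length correction in TPM.

Aim for about 5 to 10 million single-end reads of 75 to 100 bases per sample, with UMIs and equal RNA input, going towards the upper end because a few placental transcripts can take a large share. Spread stages across extraction and library batches. Analyse counts in DESeq2 or edgeR, check whether RIN tracks stage, and include it as a covariate if it explains variation. Placentas from twins should not count as independent ewes.

A few things could distort your list of dominant hormones:

- Sheep 3′ UTRs are incompletely annotated, so real reads can fall outside genes. Inspect coverage for key genes such as placental lactogen, and extend the models where needed.
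- Pregnancy-associated glycoproteins and prolactin-related proteins have similar paralogues. Report family totals where tags can't separate them, since discarding multimapping reads will undercount them.
- Maternal and fetal tissue proportions vary within placentomes, so dissect consistently and check cell-type markers.
- Transcript abundance isn't secretion. Describe these as the dominant transcripts, and confirm the main ones by immunoassay or MS if you want to make claims about protein.

If you can stretch the budget, add one paired-end poly(A) library per stage, pooled from your best RNA, to repair gene ends and cross-check the rankings. Public sheep placenta data may do much of this for free. Base that cross-check on read depth over the coding sequence, because a short peptide gene can have abundant 3′ UTR RNA but little coding RNA, which tags can't reveal. How often this happens in placenta is unclear, so view coverage for your leading genes.

I'd choose standard poly(A) on 24 only if isoforms or individual paralogues were central, using the most intact samples balanced across stages. Depletion of rRNA is better for non-polyadenylated RNA or badly degraded material, neither of which applies here.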